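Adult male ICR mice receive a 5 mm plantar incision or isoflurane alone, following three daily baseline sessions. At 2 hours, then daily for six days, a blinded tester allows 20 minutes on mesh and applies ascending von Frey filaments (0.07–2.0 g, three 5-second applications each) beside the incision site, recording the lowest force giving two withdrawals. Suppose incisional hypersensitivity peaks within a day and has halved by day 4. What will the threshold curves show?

I'm looking at a method worked out largely in rats, which relies on an animal standing still, an accessible wound margin, and filaments that span its thresholds. Do these mice supply that? Their paws are smaller, but a 5 mm incision leaves adjacent skin to probe, and 0.07–2.0 g should cover both injured and normal thresholds. Mice are more restless, and 20 minutes is a fairly short settling time, but three baseline sessions will have familiarised them with the mesh.

Could repeated probing itself reshape the curves? To do so, it would need to shift thresholds by several filament steps, as incision does. Brief applications that stop around withdrawal threshold, mostly a day apart, should cause about one step of drift at most. The anaesthesia-only mice would reveal general habituation or sensitisation, and any extra irritation of wounded skin should be small beside the injury.

I therefore expect controls to stay roughly flat, at around 1–1.5 g. Incised mice should drop to roughly 0.07–0.4 g at 2 hours and day 1, recover about halfway by day 4, and approach baseline by day 6, possibly remaining a little below it. Individual traces will be stepped, but the group curves should show the hypersensitivity and its recovery.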